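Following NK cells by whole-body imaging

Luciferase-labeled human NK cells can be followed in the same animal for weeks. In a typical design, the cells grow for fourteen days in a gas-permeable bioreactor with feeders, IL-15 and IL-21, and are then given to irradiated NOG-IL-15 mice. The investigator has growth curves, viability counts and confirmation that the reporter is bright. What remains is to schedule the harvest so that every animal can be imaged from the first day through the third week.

Schedule the harvest to follow two to four days without cytokines. Cells taken straight from a fully supplemented bioreactor are highly activated. Within 24–48 hours, recipients can develop raised plasma human IFN-γ and lose weight, severely enough with some donors to end the imaging series. A harvest wash removes the medium but leaves the cells activated.

Wash the expanded cells and reseed them at about one million per mL in RPMI with 10% serum, initially for 48 hours. Disconnect any automatic cytokine feed, and grow a surplus to cover losses. Confirm that CD69 has fallen while viability, CD16, NKp46 and NKG2D have held. Wash again and inject ten million cells intravenously, four days after 0.9 Gy irradiation. The host's human IL-15 then sustains them, with no apparent cost to engraftment.

The evidence comes from one laboratory, so pilot each labeled donor preparation in irradiated mice. Weigh them beforehand and daily under approved humane endpoints, and look for minimal IFN-γ and persistent human CD45⁺CD56⁺ cells at three weeks. If weight still falls, rest for four days or change donor.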